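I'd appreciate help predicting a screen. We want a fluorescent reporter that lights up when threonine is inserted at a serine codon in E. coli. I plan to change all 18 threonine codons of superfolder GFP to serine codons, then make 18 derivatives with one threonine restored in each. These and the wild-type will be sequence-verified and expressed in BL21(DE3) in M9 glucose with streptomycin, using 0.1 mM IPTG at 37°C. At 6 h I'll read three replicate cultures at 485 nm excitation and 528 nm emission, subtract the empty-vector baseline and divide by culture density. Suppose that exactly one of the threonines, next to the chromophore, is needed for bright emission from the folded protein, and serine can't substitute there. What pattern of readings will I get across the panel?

I start with the serines, because each does more than remove a candidate threonine. Every derivative carries 17 substitutions, and serine is less favourable in β-strands and packs less well. If the combined cost prevented folding at 37°C, even the correct derivative would be dark. Some loss of yield seems likely, but the changes are conservative, many are on the surface, and superfolder GFP has an unusually large folding reserve. With induced expression, even a tenth of wild-type brightness should be easy to see, so I think dimming is likelier than a blank panel.

Next I consider streptomycin, which promotes misreading and could itself put threonine at serine codons. I assume it selects a plasmid resistance marker, since BL21(DE3) is otherwise sensitive. The usual resistance enzyme inactivates the drug, and residual errors at one codon should be far too rare to rival an encoded threonine.

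The remaining steps look harmless. M9 has low background fluorescence and a suitable pH, glucose may temper induction across the whole panel, and six hours with aeration allows chromophore maturation.

I therefore expect one derivative, with the essential threonine restored, to stand clearly above the rest, though probably well below wild-type. The other 17, and the all-serine parent if you read it, should sit at or near baseline. Should all 18 prove dark, I would check soluble protein and repeat at 25–30°C. The positive derivative identifies the site and provides the brightness reference for your all-serine reporter.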